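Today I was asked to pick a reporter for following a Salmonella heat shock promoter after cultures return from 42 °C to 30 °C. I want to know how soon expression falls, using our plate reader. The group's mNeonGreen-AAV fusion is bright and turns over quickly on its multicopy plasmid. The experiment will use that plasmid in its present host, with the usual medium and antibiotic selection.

Rejecting AAV here would cost me speed for nothing. The trouble comes when AAV or LVA reporters move to a single chromosomal copy, where at least one Salmonella strain gives no detectable plate reader signal and ASV is the better start. My fusion stays on the multicopy plasmid where it already works, so its plasmid performance is the right evidence. Since tag behavior varies between labs, I'll check it against untagged and nonfluorescent controls on the first plate. I'm keeping mNeonGreen-AAV for the temperature shift.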